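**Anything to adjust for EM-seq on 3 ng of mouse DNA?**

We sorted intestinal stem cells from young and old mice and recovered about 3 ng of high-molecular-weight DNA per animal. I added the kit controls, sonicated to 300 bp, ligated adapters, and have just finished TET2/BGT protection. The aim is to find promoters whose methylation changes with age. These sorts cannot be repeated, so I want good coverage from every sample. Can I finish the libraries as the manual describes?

**Best answer:** Yes, follow the manual.

The case that calls for a change is low-input DNA kept at around 5–10 kb. There, standard denaturation costs yield, probably because a long strand has many places to break when heated and needs to stay whole to amplify. About 67% formamide at 80 °C is the better choice for those libraries.

You sonicated to 300 bp. Each strand is therefore a far smaller target for breakage, regardless of how long it was at extraction. The altered denaturation has no demonstrated benefit for short-read libraries, and low input alone is no reason to adopt it.

1. Clean up the protected DNA with beads and recover 16 µL of eluate. Avoid carrying beads over, as they can interfere with deamination.
2. Add 4 µL formamide, which gives the normal 20%.
3. Put the tubes in a preheated cycler at 85 °C for 10 minutes, with the heated lid on. Transfer them promptly to ice, because APOBEC needs single-stranded DNA.
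4. Add the deamination mix and incubate according to your kit version.
5. Follow the kit through any remaining cleanup and the indexing PCR, using its uracil-tolerant polymerase and the cycle number recommended for your input.
6. Purify the libraries, check their sizes and concentrations, and pool them for sequencing.

Process young and old samples together so that a batch difference cannot masquerade as an age effect. Once you have reads, confirm that the unmethylated control is almost completely converted in each library, since poor conversion would make promoters look more methylated than they are. The methylated control will tell you whether protection worked. Then remove duplicates and compare promoters with each mouse as a replicate. Some duplication is normal from 3 ng, especially when you sequence deeply.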